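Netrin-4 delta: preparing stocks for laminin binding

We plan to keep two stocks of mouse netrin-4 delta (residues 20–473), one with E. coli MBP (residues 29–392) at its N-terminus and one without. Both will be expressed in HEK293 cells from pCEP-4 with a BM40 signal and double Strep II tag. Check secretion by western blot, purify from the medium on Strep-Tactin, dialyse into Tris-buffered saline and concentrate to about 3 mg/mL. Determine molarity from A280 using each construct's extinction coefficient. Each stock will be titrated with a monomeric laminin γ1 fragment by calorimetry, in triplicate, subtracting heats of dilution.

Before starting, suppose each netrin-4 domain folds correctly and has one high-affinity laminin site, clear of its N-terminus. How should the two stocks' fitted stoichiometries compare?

Calorimetry measures the heat of each injection, and the fitted stoichiometry comes from the molar ratio at which binding saturates. It therefore reflects accessible sites per mole of protein you believe is in the cell. MBP adds considerable mass and absorbance, but your construct-specific extinction coefficients account for that. At 3 mg/mL, the stocks will be roughly 55 μM without MBP and 30 μM with it, both adequate for a high-affinity interaction.

One concern is that MBP might draw the fusion into oligomers or aggregates, hiding sites or adding scatter to A280. To lower the stoichiometry from 1 to 0.7 by masking, about 30% of sites would have to be inaccessible. MBP is a highly soluble monomer with no cysteines to form stray disulfides during secretion, so that is unlikely at these concentrations. With the netrin folded and its site clear of the N-terminus, direct obstruction is also unlikely.

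Heat from something other than binding could also distort the fit. MBP has no expected affinity for laminin, and dialysis removes the Strep-Tactin eluent. With the laminin fragment in the same dialysis buffer, your subtraction covers the remaining dilution heat. If there were no binding, you would see small, nearly constant peaks, which would not mimic a saturating transition near a molar ratio of one.

Both stocks should give the same stoichiometry within experimental error, about one laminin γ1 fragment per netrin-4 delta molecule. Differences of roughly 10% could come from ordinary concentration error and would not suggest an MBP effect. You can prepare the stocks as planned.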